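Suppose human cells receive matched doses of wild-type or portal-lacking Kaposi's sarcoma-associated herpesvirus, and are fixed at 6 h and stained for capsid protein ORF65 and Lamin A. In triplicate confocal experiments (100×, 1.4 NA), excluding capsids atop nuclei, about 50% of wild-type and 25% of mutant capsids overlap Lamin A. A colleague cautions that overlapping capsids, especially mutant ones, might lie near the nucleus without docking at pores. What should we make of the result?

Let's sketch what overlap means. A capsid is about 125 nm across, and our microscope resolves roughly 200 to 250 nm laterally and worse in depth. Lamin A lies inside the envelope, so even a docked capsid overlaps it only through optical blur. A capsid resting nearby can look identical, so your colleague is right about any individual spot. Excluding capsids atop nuclei removes the worst of that ambiguity.

What would we see with no docking at all? A band roughly 0.3 µm wide around a nuclear perimeter of 45 µm covers about 15 µm², against several hundred for the cytoplasm. Chance overlap would be a few percent, perhaps 10 to 20% once transport crowds capsids near the nucleus. That could explain much of the mutant's 25%, but hardly the wild type's 50%.

Now let's see which way the error pushes us. If 10% of undocked capsids overlap by chance in both samples, true docking is about 44% for wild type and 17% for the mutant. If the mutant has more bystanders, as suggested, its true figure falls further and the gap widens. To erase the difference, we would need the bystanders to be mainly wild type, amounting to an extra quarter of all its capsids held against the envelope without docking. That is an unlikely arrangement for capsids whose normal destination is the pore.

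So the comparison stands: portal-lacking capsids associate with the nuclear envelope about half as often, consistent with impaired docking, and the proposed miscounting would make us understate the defect. We should report the percentages as envelope association, without claiming that a quarter of mutant capsids truly dock. Electron microscopy or super-resolution imaging with a nucleoporin would be needed to establish that residual docking, but not to support the reduction we see.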